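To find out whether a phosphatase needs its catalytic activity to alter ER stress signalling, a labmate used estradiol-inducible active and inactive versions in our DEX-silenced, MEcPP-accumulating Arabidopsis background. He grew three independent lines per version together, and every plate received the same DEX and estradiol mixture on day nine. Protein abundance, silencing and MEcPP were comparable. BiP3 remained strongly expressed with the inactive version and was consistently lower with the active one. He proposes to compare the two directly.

His comparison is sound. Experiments in this background can mislead when overexpressing plants receive estradiol and their controls receive only solvent, since estradiol can lower BiP3 induction on its own. Here every plate received the same mixture. Steroid exposure and activation of the XVE transcription factor are common to both versions, so neither accounts for the difference between them. The strong signal in the inactive lines also shows that enough response remained to measure.

He should proceed as planned. For each plate, he subtracts the BiP3 Ct from the reference Ct, then averages the plates within each line. He compares the three active line means with the three inactive line means by a two-sample t test, reporting the difference, d, and its confidence interval. The expression ratio is 2 raised to the power d. Using lines as the replicates keeps variation among insertion sites in the error estimate.

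If the interval lies below zero, he can conclude that the active phosphatase lowers BiP3 relative to the inactive form under these conditions. That answers his question without another run.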